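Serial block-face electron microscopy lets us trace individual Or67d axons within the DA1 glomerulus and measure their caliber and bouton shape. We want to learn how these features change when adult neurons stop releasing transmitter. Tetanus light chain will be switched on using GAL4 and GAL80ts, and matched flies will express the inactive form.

Each traced shape reflects normal anatomy, silencing and any toxin injury. Subtracting the inactive control removes only normal anatomy, so measured difference = silencing effect + injury. Finer resolution cannot remove that last term. Injury rises with youth and toxin expression, which makes prolonged 30°C induction from eclosion risky. It follows that you should age first and dose lightly: maintain 17°C until roughly eight days after eclosion, then use 27.5°C for about four days. These settings are provisional, so check GFP-labeled siblings for fragmentation and verify blocked transmission before embedding.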